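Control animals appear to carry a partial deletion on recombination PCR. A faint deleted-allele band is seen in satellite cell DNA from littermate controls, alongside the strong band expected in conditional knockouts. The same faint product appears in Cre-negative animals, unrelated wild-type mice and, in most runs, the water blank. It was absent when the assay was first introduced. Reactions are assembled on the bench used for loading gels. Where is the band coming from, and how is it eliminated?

The band is almost certainly carryover of PCR product from earlier knockout reactions, spread from the gel bench. Leaky Cre or germline deletion cannot explain a product in wild-type mice and water.

1. Move reaction setup to a separate room or PCR hood, with dedicated pipettes, filter tips, racks and coat. Never open amplified tubes there.
2. Discard opened water, master mix and working primers. Reorder primer stocks if they were opened at the gel bench.
3. Clean surfaces and racks with fresh 10% bleach for 10 minutes, then rinse with water. Ethanol does not destroy DNA.
4. Run several water blanks, an extraction blank and freshly prepared wild-type DNA, adding a knockout positive control last.
5. Once those negatives are clean, retest the stored control DNA. If only old extracts give the band, they are contaminated and need replacing.

If the blanks stay positive, design a new assay with primers outside the original amplicon, so that the old product cannot amplify. Using dUTP with uracil-DNA glycosylase prevents future carryover, although it will not remove existing product.

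Recheck the knockouts under the clean conditions too. Only a band that then persists in fresh Cre-positive, floxed controls without tamoxifen would suggest real leakiness.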